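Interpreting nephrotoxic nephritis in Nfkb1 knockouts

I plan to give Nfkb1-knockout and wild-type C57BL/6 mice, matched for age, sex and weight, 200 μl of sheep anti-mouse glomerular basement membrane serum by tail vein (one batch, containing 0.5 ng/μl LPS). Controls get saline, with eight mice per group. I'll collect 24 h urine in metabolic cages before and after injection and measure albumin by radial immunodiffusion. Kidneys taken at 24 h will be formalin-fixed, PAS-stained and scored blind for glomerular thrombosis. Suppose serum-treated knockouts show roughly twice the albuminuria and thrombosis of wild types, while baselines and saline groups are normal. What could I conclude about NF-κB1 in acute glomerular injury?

My first question is whether both genotypes really receive the same insult. If knockout glomeruli bound more sheep antibody, they could look more susceptible simply through a higher effective dose. But these are weight-matched mice receiving one batch intravenously, and the targets are structural components directly accessible from the blood. Doubling the injury would probably need an appreciable, consistent change in antigen or delivery, and normal baseline albumin excretion and histology give me no reason to expect one. Staining for sheep IgG would confirm this, but I think unequal binding is unlikely.

Then I wonder about the LPS, which comes to 100 ng per mouse. The p50 subunit can restrain LPS-induced transcription, so knockouts may respond more strongly. That dose is far below those normally used to cause endotoxic kidney injury, so I wouldn't expect it to produce glomerular thrombosis alone. It can amplify antibody-mediated injury, but that is part of how this model works. I would need LPS-only and endotoxin-depleted serum groups if I wanted to separate the two signals.

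At 24 hours I am also looking at the heterologous phase, driven by innate effectors before an adaptive response to sheep IgG develops.

With functional and histological measures agreeing, I would conclude that NF-κB1 has a net protective role, limiting acute albuminuria and glomerular thrombosis in this antibody-plus-LPS model. Because the knockout is global and removes both p105 and p50, I couldn't yet say which protein is responsible, or whether it acts in leukocytes or kidney cells.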